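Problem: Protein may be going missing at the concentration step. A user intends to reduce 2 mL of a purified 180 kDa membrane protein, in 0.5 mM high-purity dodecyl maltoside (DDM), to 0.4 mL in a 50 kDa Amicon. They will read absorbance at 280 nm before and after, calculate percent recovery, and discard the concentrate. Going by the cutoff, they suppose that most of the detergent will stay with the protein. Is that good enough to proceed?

The usual approach is to compare micelle mass with the cutoff, and its flaw is that it can misjudge the final detergent level severalfold. Retention depends on the particular concentrator and the starting concentration. Without protein, 0.5 mM DDM roughly triples over a four- to fivefold spin in this cellulose device, yet does not build up in a 50 kDa polyethersulfone Vivaspin. When a concentrate is headed for reconstitution, crystallization or a detergent top-up, that uncertainty calls for a buffer-only spin and a detergent assay.

Here, however, the concentrate supplies one absorbance reading and is then thrown away. Pure DDM barely absorbs at 280 nm, so the recovery will come out essentially the same whether the detergent finishes at 0.5 or 2.5 mM. The rough guess is sufficient, and there is no need to assay detergent or change devices.

Action: Blank with the starting buffer, mix the retentate gently, measure its volume, and read both samples within the instrument's linear range. Report percent recovery as 100 × (final absorbance × final volume) / (starting absorbance × starting volume), correcting for any dilution.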